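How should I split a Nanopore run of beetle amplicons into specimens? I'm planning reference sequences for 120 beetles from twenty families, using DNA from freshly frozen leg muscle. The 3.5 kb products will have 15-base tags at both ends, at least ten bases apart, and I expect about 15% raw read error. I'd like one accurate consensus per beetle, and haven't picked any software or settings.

Best answer. People usually warn about gut contents amplifying, but using leg muscle largely takes care of that.

I'd look instead at the fact that your identifiers pass through the same noisy reader as your data. Whenever that is so, accepting poorer matches rescues real members of a group along with impostors. The impostors can agree with one another, so averaging may not remove them.

For you, that would mean other families' reads entering a beetle's bin, and false bases entering a reference that looks well covered. With plant amplicons on R9 chemistry, four permitted edits give roughly 2% consensus error, against 0.2% for two, probably because taxa get mixed. That evidence is limited, so for your beetles and pipeline it's a suspicion to test.

Don't count on distant tags and polishing to excuse a loose setting. Start at two edits, require both tags, and get depth by sequencing more. Aim for at least 100 filtered reads per beetle, and accept no fewer than 30. Leave some tag combinations unused, demultiplex at several tolerances, and stay below any setting at which the share of reads in those combinations or in wrong families jumps. Finally, subsample a few well-covered beetles repeatedly at several depths, and compare their consensuses with independent references to see where accuracy stops improving.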